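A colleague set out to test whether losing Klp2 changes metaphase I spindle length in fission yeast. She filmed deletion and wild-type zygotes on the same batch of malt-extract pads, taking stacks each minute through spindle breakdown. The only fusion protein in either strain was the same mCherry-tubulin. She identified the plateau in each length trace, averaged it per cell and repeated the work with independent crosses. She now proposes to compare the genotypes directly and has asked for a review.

Her comparison is appropriate, and she should proceed. Meiotic spindle measurements need extra validation when a motor carries a fluorescent tag and is treated as though it were wild type. Such a fusion may support growth, mitosis and spore formation while working only partly in meiosis I. Had her reference carried Klp2-GFP, it might already have resembled the deletion and hidden some of the difference. She would then have needed to check it against untagged cells by division, medium and phase.

Here, however, the sole label is on tubulin and is shared by both strains. The reference makes native Klp2, the mutant makes none, and every other motor is unmodified. There is no motor fusion to validate, and additional mitotic movies in two media would not help answer her question.

She can take each cell's mean plateau length, summarize those values for each independent cross, and report the difference between genotypes with a confidence interval. That difference can be read as the effect of deleting klp2 under her imaging conditions.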